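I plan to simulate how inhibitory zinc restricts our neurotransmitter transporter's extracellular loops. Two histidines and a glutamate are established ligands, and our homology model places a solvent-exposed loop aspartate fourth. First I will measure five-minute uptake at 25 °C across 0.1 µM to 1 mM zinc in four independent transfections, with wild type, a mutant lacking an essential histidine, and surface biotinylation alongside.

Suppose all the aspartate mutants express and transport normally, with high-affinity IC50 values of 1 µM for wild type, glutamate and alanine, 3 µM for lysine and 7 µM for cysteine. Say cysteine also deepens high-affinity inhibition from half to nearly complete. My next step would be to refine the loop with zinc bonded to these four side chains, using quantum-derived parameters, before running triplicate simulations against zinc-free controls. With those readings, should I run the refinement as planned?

Alanine is your most direct test, because it removes the carboxylate that would bind zinc. Losing a real ligand should usually weaken binding appreciably, yet the IC50 stays at 1 µM. The unchanged glutamate value cannot settle much, since it fits either a retained ligand or a position that never mattered for binding.

Could the assay be hiding a loss? Normal expression and transport argue against a damaged protein. Your range extends tenfold below the IC50, and the histidine mutant distinguishes this site from low-affinity inhibition. With four transfections and shifts visible in other mutants, a large alanine effect is unlikely to have been missed. An IC50 is not a binding constant, and water or another side chain might replace the aspartate, but such easy replacement would itself give little support for a permanent bond.

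Lysine and cysteine do suggest that this position influences inhibition. A positive charge near the site could weaken binding threefold without replacing a ligand. Cysteine gives deeper inhibition at sevenfold lower potency, which could reflect a new coordination arrangement involving the thiol, or a changed balance of transporter conformations. Both substitutions introduce new chemistry, so neither shows that the native aspartate touches zinc. Findings are mixed between labs, however, on whether such shifts beside a silent alanine come from a residue that does not bind the metal. That leaves the homology model, and exposed loops are among the least reliable parts of such models.

Now consider what the refinement would do with that assumption. A bonded aspartate cannot let go, so it would tether its loop to the other three ligands. All three simulations would probably show restriction relative to the zinc-free controls, and you would have imposed the very effect you meant to discover. Quantum-derived parameters would describe the assumed bond without testing whether it exists.

With those readings, I would not run the four-ligand refinement. Bond zinc to the three established ligands, let water complete its coordination, and leave the aspartate free. I am fairly confident it is not a required ligand, although transient contact remains possible.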